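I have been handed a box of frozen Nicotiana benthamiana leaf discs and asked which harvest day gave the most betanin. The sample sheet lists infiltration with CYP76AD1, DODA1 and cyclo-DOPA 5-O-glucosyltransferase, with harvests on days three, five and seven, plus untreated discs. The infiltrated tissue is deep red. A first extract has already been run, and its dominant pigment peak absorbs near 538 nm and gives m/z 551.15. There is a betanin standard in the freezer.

Before I calibrate, do I have any reason to doubt the name on that peak? I would if the leaves had received only CYP76AD1 and DODA1. The sugar would then have to be attached by a host enzyme, which probably prefers position 6 of betanidin, and my leading candidate would be gomphrenin I. It shares betanin's mass and absorbs in the same region, so I would need retention times against both standards.

But the sheet includes cyclo-DOPA 5-O-glucosyltransferase. That enzyme puts the glucose where betanin needs it, and such leaves should contain betanin with essentially no gomphrenin I. The ordinary reading holds, and I have no need to source another standard.

I will weigh the discs, grind them frozen, and extract on ice in 50% methanol with 1 mM ascorbic acid and 0.5% formic acid, at 10 microliters per milligram. Then I will run a betanin dilution series with the samples, integrate at 538 nm, and compare the days as milligrams of betanin per kilogram of fresh leaf.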